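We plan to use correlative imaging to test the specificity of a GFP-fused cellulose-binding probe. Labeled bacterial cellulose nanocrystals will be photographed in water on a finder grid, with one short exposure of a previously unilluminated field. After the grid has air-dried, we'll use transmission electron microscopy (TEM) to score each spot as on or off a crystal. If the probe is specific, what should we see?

Photobleaching is the first objection you are likely to hear, but a single brief exposure of a fresh field gives it little opportunity.

More serious is that your score treats two pictures as simultaneous when the liquid is removed between them. Drying exerts strong forces at this scale. Particles with nothing to restrain them travel, meet and stick, so the later picture shows an arrangement that did not exist when the earlier one was taken.

Expect, therefore, that even a perfectly specific probe will look unreliable. Some spots will correspond to bare film because their crystals have left, and clumps will turn up where you recorded no light. You would read the former as off-target signal and the latter as failed labeling, and might discard a good probe. I can't tell you what proportion will be affected.

To make the score meaningful, mount the crystals in 1% gelatin. It prevents that reshuffling and keeps the GFP bright, with no noticeable fluorescence of its own and without concealing the crystals from TEM. Add 2% gelatin to an equal mass of labeled crystals at 0.002 mg/mL, warm to 45 °C for 15 minutes, and bring back to room temperature. Let 5 µL stand on the grid for 2 minutes before blotting, and photograph without delay, along with a gelatin-only blank. Avoid washing or staining on the way to TEM. Establish that the overall pattern has survived before you count any individual spot as off target.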